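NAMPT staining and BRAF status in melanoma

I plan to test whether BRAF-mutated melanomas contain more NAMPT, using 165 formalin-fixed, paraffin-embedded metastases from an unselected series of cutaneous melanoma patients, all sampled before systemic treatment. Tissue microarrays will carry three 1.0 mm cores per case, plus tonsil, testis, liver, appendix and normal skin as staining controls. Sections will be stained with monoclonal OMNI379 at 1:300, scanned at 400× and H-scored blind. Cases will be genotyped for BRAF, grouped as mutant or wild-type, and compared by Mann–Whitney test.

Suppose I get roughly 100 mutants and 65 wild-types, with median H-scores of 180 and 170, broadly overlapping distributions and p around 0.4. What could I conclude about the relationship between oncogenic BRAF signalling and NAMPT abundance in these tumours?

I start with what the H-score responds to, which is antibody-accessible NAMPT in the scored cells. Melanin can mimic brown chromogen, and NAMPT-rich leukocytes can add signal, but a red chromogen and tumour-only scoring should keep both small. Saturated staining could hide a difference, although broad distributions centred near 175 out of 300 argue against a ceiling.

My larger worry is the comparison group. Roughly half of BRAF-wild-type cutaneous melanomas carry NRAS mutations, and many others have NF1 loss or KIT alterations. These activate the same MEK–ERK pathway as mutant BRAF. If that pathway strongly raised NAMPT, I would expect both groups to stain similarly. If it had no effect, I would expect the same picture. Since this probably applies to most of the 65 comparators, it could erase nearly the whole contrast.

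I could therefore conclude only that BRAF genotype is not detectably associated with NAMPT staining in these metastases, reporting the ten-point difference with its confidence interval. I could not conclude that NAMPT is independent of oncogenic BRAF signalling. NRAS and NF1 genotyping and phospho-ERK staining would help characterise the comparators, but testing dependence needs NAMPT measured before and after BRAF or MEK inhibition, in melanoma cells or paired biopsies.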